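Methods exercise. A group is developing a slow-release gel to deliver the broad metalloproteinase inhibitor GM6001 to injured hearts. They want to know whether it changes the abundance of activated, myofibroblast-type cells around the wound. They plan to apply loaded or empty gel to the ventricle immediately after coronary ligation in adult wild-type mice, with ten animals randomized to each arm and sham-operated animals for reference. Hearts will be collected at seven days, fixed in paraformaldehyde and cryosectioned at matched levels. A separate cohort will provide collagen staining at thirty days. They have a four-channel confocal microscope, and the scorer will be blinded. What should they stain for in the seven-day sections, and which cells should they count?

Seven days after ligation, the mouse infarct should be rich in granulation tissue, with myofibroblasts near their peak. The conventional approach is to stain for alpha-smooth muscle actin and count positive cells outside vessel walls. Since the group is asking about the activated, contractile state, that marker fits the question well.

Were a careful count to give the wrong answer, the likeliest reason would be that vascular smooth muscle and some pericytes carry the same actin. Metalloproteinase inhibition could alter vessel growth, so a vascular change might pass for a fibroblast change. That would matter if they measured total stained area. It is much less likely to distort a cell count with the endothelium labelled, because mural cells hug vessels and should be well outnumbered by interstitial myofibroblasts at this stage.

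Other concerns do not justify changing markers. Stressed cardiomyocytes can express this actin, but a cardiac muscle stain identifies them and also defines the wound edge. Macrophages are plentiful but rarely show strong actin fibres of this type in an elongated cell body. Some activated fibroblasts will be negative, yet those are not the contractile population being asked about. Vimentin would include too many other cells, while secreted periostin is hard to assign to individual nuclei and could change with matrix turnover. Lineage tracing is unnecessary because the question concerns abundance rather than origin.

The drug might also change infarct size or leukocyte numbers, so cells per unit area will be easier to interpret than a percentage of all nuclei.

I would stain for alpha-smooth muscle actin, CD31 and cardiac troponin T, with DAPI in the fourth channel. They should count nucleated, actin-positive cells that lack CD31 and troponin and are not part of a vessel wall, reporting one border-zone density per animal. They should fix the width of that zone beforehand and use the shams to confirm that staining is largely confined to vessels. I am confident that this ordinary approach suits their question.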